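A rheologist, I gather from my reading, would ordinarily assume that a liquid condensate has one relaxation time, found where its elastic and viscous moduli cross. With an appreciable second, faster mode, the crossing can follow that instead. Two samples may then be ranked on different processes. What strikes me is how an assumed count becomes an apparent material property.

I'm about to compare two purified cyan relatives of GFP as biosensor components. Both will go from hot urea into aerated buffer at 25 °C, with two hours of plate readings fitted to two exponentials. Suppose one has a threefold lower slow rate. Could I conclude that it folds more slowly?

I'd be assuming a count too, and any extra process would be blended into the rates I allow. My slow rate, like that crossing, might mean different things in the two samples, though my likely intruder is slower and would pull it down. Unreduced GFP can show a phase near 0.02 min⁻¹, typically 10–20% of recovery, probably from immature protein maturing. I can only suspect this in the cyan pair, but I might reject a perfectly good folder.

Before concluding, I'll denature each with 5 mM dithionite and measure its own reoxidation rate after dilution into dithionite-free buffer. I'll extend the ordinary runs to five reoxidation half-times and try a third exponential with its rate free. If it's supported and matches, I'll exclude it from the folding fractions and compare the proteins on the two remaining phases.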